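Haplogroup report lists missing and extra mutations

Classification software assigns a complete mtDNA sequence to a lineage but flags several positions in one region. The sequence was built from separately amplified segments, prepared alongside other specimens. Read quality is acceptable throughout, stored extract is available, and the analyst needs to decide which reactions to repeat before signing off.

Mitochondrial DNA does not recombine, so every segment should indicate the same lineage. A switch at segment boundaries suggests mixed specimens without showing which side is correct. Reproducing the flagged segment cannot authenticate the others.

1. Find a second lineage that explains the flags, checking batchmates too.

2. Weight conflicts as 3 for coding transversions or indels, 2 for ordinary coding transitions, 1 for coding hotspots or ordinary control-region changes, 0.5 for control-region hotspots and 0 for unstable control-region repeat lengths. Omit private variants, sum against each lineage and keep the lower total. Investigate from 3, and strongly suspect a mosaic from 6. Low totals can miss short segments or close relatives.

3. Most importantly, return to the original extract and re-amplify both the entire flagged segment and at least one informative unflagged segment. Sequence and classify each separately.

4. Replace the flagged segment if it alone changes, as is usual. Resequence everything if the unflagged one changes. Accept private variants if both reproduce and fit one lineage. Persistent disagreement suggests contamination or nuclear copies.

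5. Recheck overlaps and examine the likely donor for a reciprocal exchange.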